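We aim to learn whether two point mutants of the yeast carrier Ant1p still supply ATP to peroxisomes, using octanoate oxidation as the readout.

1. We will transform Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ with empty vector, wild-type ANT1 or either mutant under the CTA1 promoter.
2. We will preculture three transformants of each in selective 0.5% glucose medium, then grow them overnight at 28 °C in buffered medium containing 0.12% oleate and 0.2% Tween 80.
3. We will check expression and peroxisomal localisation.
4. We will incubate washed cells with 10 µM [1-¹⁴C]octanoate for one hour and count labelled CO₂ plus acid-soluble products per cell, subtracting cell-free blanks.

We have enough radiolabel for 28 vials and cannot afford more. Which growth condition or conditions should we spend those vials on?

Four constructs with three transformants each make twelve cultures, so 28 vials buy either one condition in duplicate or two conditions singly, with four blanks either way. A second condition is worth that trade only if oleate is likely to hide the difference between working and defective Ant1p.

The obvious worry is that cells lacking Pxa1p and Pxa2p use oleate poorly. However, its main job here is induction, and signalling through Oaf1p and Pip2p does not require it to be oxidised. I would expect little growth on the oleate itself, but good induction of the oxidation enzymes and your CTA1 promoter. The low glucose preculture eases derepression, and counting per cell allows for differences in yield.

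Oleate can also stress cells that cannot dispose of it. But your exposure is only overnight, in buffered medium with Tween, and the cells can still store fatty acids as neutral lipid. All four strains share the transporter deletions, so the wild-type ANT1 control faces much the same burden as the mutants. Switching to glycerol or ethanol would avoid that stress at the likely cost of much weaker induction and a smaller signal.

Nor should the deletions block the readout. Octanoate enters peroxisomes independently of the Pxa proteins and is activated inside by Faa2p, which needs ATP there. That is what ties your counts to Ant1p. Washing limits competition from leftover oleate, the empty vector measures oxidation that bypasses Ant1p, and counting acid-soluble products alongside CO₂ covers differences in downstream metabolism. Your expression and localisation checks already address a mutant that is simply missing or misplaced.

I am fairly confident that your outline is right as it stands. I would spend all 28 vials on the oleate condition you describe, with duplicate vials for each of the twelve cultures and four cell-free blanks.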